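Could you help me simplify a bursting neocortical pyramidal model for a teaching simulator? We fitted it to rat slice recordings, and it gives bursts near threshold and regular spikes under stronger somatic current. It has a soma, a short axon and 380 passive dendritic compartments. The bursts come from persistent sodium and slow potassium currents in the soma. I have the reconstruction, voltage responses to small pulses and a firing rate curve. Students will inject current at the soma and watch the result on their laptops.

A standard branch collapse with a membrane area correction should serve you well.

Pyramidal models need more care when their bursts rely on calcium spikes in an active apical dendrite. Merging branches shortens the path between that spike generator and the soma, which can abolish bursting, and one then tries a slender active cylinder of adjustable length between them. Your dendrites are passive and your burst currents sit together in the soma, so you have no such separation to protect. You can leave that cylinder out.

1. Preserve the soma and axon exactly, including their channel densities and kinetics.
2. Sort the dendritic branches into three successive bands by distance from the soma.
3. Turn each band into one cylinder. For branch radii rᵢ and lengths lᵢ, its radius is √(Σrᵢ²) and its length is Σ(lᵢrᵢ)/Σrᵢ. Join the cylinders end to end, connect the first to the soma, and keep your axial resistivity.
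4. Add up their lateral areas, using 2π times radius times length. Divide the reconstruction's dendritic area by this sum to obtain C.
5. Multiply the cylinders' specific capacitance and leak conductance by C. If your software takes specific membrane resistance, divide that by C. This matters most for your cell, because the dendritic load affects both threshold and the depolarization that follows each spike.
6. Replay the small pulses and confirm that the amplitude and time course of the responses resemble the original.
7. Recompute the firing rate curve, checking spikes per burst and the current at which bursting gives way to regular firing.

Resolve any mismatch in the small pulse responses before touching the somatic channels. If you later add dendritic synapses to the exercise, validate those responses separately, since agreement under somatic injection does not establish them.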